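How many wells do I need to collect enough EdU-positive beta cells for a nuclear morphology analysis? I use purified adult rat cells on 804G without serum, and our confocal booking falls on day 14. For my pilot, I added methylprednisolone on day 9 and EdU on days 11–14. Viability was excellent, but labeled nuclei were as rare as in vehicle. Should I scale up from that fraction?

Move the first dose before scaling up. These cells can become unresponsive to glucocorticoids by day 6 despite excellent viability, so your pilot probably measured background replication and cannot show that the steroid is inactive.

Keep the booking, but start 0.1–1 µM methylprednisolone on day 1, or day 3 at the latest. Renew every three days and label on days 11–14. Continuous exposure keeps recruiting cells for two weeks. Evidence for this window is limited, so repeat your pilot that way, then divide the nuclei you need by the labeled nuclei obtained per well.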